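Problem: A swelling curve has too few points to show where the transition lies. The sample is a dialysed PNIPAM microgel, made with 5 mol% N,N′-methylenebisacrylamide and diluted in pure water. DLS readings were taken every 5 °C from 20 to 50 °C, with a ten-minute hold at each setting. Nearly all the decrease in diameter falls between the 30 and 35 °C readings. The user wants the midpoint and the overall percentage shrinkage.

The natural first move is to repeat the scan with finer steps, and that is the right fix here.

Gradual heating gives trouble when PNIPAM is uncrosslinked. Those chains can reorganise into particles whose hot size depends on the heating rate, so their shrinkage has to be measured with a direct temperature jump. This sample contains bisacrylamide, which ties the chains into a permanent network. Such microgels generally settle to one equilibrium size at each temperature, and a stepped scan can supply both requested numbers.

1. Keep the same dilution and the existing cold and hot settings.
2. Add points every 0.5–1 °C from 29 to 37 °C.
3. At each point, let the diameter stabilise and average several readings.
4. Take the midpoint as the temperature at which the diameter lies halfway between its swollen and collapsed values.
5. Calculate the percentage shrinkage as 100 × (1 − diameter at 50 °C/diameter at 20 °C).

Use one distribution weighting throughout, and state it with the medium and the two end temperatures.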